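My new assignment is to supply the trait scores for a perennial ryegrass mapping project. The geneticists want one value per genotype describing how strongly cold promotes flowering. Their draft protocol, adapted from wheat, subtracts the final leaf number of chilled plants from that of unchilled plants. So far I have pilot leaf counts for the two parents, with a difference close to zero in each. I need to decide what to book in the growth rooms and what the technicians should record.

Before booking anything, I need to know whether that subtraction measures flowering in ryegrass. It works in wheat. In timothy, though, it can come out near zero for a plant that heads much earlier after cold, or cannot head without it. If ryegrass is similar, we would give very different genotypes the same score. I'll mark both parents as undetermined and validate leaf number against heading on them and a subset of their progeny.

My starting conditions come from timothy, where the evidence is itself thin, so I'll include ryegrass checks with known high and low cold requirements.

First, I'll chill vegetative plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks. Staggering the starts will let them all enter warmth on one morning.

Second, I'll book a room at 15–20 °C with 16 h days. Running 20 h to save time is tempting, but that can replace cold in northern timothy and might erase the differences we want to map. It can be an extra treatment. If nothing heads at 16 h, I'll retest with longer days.

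Third, the technicians will record heading dates and the proportion heading for about 100 days, alongside leaf counts. Plants without heads must be entered as such, or someone will mistake them for missing data.

Fourth, we'll class tillers as vegetative, elongating or generative. Feeling nodes only proves that there is a stem, so we'll open doubtful tips. I want separate generative percentages for main and side tillers, in case the main ones saturate first as they do in timothy.

Then I can call each genotype unresponsive if cold changes neither the speed nor the completeness of heading, facultative if it improves either, or cold-requiring if only chilled plants head. Every score will say "at 16 h". Saturation will be where dates and percentages level off.

I'll make sure the checks separate and repeat the run. Leaf number stays in the protocol only if it tracks heading both times.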